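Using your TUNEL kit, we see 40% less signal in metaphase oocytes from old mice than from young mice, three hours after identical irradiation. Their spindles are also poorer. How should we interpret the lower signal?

I wouldn't read it as less damage or better repair yet. TUNEL reports the DNA ends that TdT can reach, and ageing or poor spindles may change chromosome packing and therefore labelling. Repair generally declines with age, so I'd suspect detection first.

Compare both ages unirradiated, immediately after irradiation and at three hours, using one fresh mix. A gap already present at time zero suggests different labelling or initial damage. Also score bivalent shape at three hours, even if time zero matches. Damaged bivalents recovering without microtubules can become disorganised and label poorly, though aged spindles may not have that effect. Include a mild DNase treatment for each age to test access, and measure integrated TUNEL relative to DAPI. Match meiotic stage and count degenerated oocytes, since losing the worst ones also lowers the average.

Neutral comets on siblings are the best tiebreaker. Equal or longer tails in old oocytes mean TUNEL is under-reporting, while shorter tails support fewer remaining breaks.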